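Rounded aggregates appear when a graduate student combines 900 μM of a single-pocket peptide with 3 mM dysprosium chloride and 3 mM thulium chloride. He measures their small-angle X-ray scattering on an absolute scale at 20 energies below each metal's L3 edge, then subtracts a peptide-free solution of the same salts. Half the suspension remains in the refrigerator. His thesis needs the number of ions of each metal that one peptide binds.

**1. What must his model of an aggregate contain, and why?**

It needs three intermixed components: a peptide·Lnₓ complex, a peptide-free LnCl₃ phase and water. Metal far outnumbers pockets here, so salt may build up inside the aggregates, and his subtraction removes only the surrounding solution's contribution. A homogeneous peptide–metal sphere would call all the accumulated metal bound, which can inflate the answer by about an order of magnitude. Attaching chloride to the complex leaves that mistake intact. Only the complex's own x represents binding.

**2. How does he get x from the curves?**

At each edge, he uses the metal's anomalous corrections to solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R, verifying that I_R ≥ I_C²/I_S.

He assigns the complex (1) and salt (2) their own mass densities dᵢ and volume fractions φᵢ, leaving 1 − φ₁ − φ₂ for water. Formula masses Mᵢ and electron counts Zᵢ then give:

nᵢ = φᵢdᵢN_A/Mᵢ,

Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³),

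n_Ln = xn₁ + n₂.

He simultaneously fits I_S = Δρ²P, I_C = Δρ·n_Ln·P and I_R = n_Ln²P. The factor P = rₑ²N⟨V²F²⟩ combines the classical electron radius, particle concentration, sphere volume and normalized amplitude, averaged over lognormal radii. He frees x, N, both densities, both fractions, the mean radius and the spread. He reports x for each metal, since n_Ln/n₁ includes salt.

**3. How far can he trust the answer?**

Support for this model is narrow, and the salt phase has not been seen directly. The phases also share one form factor, so different divisions of metal can fit equally well. He should step through x, refit, plot chi-squared and show the effect of his physical bounds.

For each metal, x times the aggregated peptide concentration must stay within 3 mM. A combined ratio somewhat above one could reflect spare carboxylates. Finally, he should pellet, wash and redisperse the refrigerated aggregates, measuring metals by ICP-OES and peptide by ultraviolet absorbance. That result takes priority if the chi-squared profile is flat.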